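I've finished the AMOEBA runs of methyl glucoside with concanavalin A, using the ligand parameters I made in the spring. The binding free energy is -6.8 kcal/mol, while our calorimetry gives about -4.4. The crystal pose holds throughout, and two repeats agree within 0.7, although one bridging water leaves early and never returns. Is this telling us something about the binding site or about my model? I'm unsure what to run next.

My bet is on the model or the free energy protocol. The 2.4 kcal/mol gap means roughly sixtyfold overbinding, and two repeats from the same pose can share a bias. The lost water is a useful lead, but doesn't yet tell you anything about the real site.

I'd work through these in order, starting with what needs no new simulation:

- Check the bookkeeping. A missing or wrongly signed restraint or 1 M standard-state correction could explain the entire gap. Confirm that both the manganese and calcium sites are occupied, and that the anomer, pH and temperature match the calorimetry. For binding this weak, also check whether the calorimetric fit needed a fixed stoichiometry.
- Test the ligand parameters, my leading suspect if the arithmetic holds. An underhydrated ligand can bind too strongly. Compare its interactions with water and with carboxylate and amide fragments against quantum calculations, and its solution rotamers against NMR data. Systematic errors approaching 1 kcal/mol per contact warrant revisiting multipoles and van der Waals terms, followed by torsions. Also see whether its hydroxyl oxygen quadrupoles were scaled by 0.6 or 0.7, a small-alcohol correction that weakens glucose hydration by roughly 1 kcal/mol per hydroxyl. If so, divide every component by that factor and include this version in the comparisons, rerunning both legs if it does better. The benefit for binding is untested, since stronger protein contacts may offset the stronger hydration.
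- Test the water. See whether it is conserved across high-resolution structures, then run three to five 20 ns simulations with it restored and restrained only during equilibration. If it keeps leaving, calculate its binding free energy by double decoupling, with and without ligand. Favorable binding without reentry suggests slow sampling, so include the water explicitly in the cycle. Unfavorable binding at a conserved site points toward the force field.

Also inspect the windows where the ligand is decoupled. If water fails to refill the pocket or the protein fails to relax, binding will look too favorable. Extend those windows or use water Monte Carlo moves. Losing a stabilizing water only from the complex would tend to weaken binding, the opposite of your error.

If the cause remains unclear, calculate methyl alpha-mannoside, which binds roughly 1 kcal/mol more strongly than the alpha-glucoside. A correct difference with both values too negative suggests a shared offset, and relative affinities may still be usable.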